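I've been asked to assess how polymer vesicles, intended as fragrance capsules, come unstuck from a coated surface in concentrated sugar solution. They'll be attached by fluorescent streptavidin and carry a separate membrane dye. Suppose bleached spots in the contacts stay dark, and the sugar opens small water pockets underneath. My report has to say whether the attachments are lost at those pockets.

I can't infer that from the bleaching. In lipid vesicles held by neutravidin, apparently immobile linkers get shoved aside by blisters, which is reason enough to test for it in these capsules. I'll record both dyes as the pockets first open, total the streptavidin signal above background across the attached region, and correct for fading with a sample given no sugar. Should the total decline or the pockets keep their streptavidin, I'll pursue breakage or anchor pull-out. Should the pockets empty while the total stays level, I'll report that the linkers moved.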